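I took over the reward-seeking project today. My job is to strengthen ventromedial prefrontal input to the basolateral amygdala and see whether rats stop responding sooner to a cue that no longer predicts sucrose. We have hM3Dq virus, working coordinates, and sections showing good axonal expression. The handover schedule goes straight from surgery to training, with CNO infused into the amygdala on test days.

What tells me that CNO will strengthen anything? I know hM3Dq excites cell bodies, but I would be dosing terminals, where it can depress transmission. My tentative prediction for these synapses in slices is about two-thirds of baseline. The basis is slim and other labs get mixed results, so I have to find out myself. Staining for c-Fos would not help, because it does not measure release.

I will first inject channelrhodopsin with and without hM3Dq, then wait six weeks. My slices must exclude prefrontal somata. I want currents near 100 pA at −70 mV in picrotoxin, with flashes paired at 50 ms every 30 seconds. I will take five stable minutes, wash in 10 μM CNO, and average the closing five minutes. Then I will compute 100 × (CNO − baseline)/baseline and run a two-sided test.

A smaller first response and larger second-to-first ratio, absent in controls, would point to reduced release. Unless transmission increases, I will validate optogenetic terminal stimulation before booking the sucrose cohort.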